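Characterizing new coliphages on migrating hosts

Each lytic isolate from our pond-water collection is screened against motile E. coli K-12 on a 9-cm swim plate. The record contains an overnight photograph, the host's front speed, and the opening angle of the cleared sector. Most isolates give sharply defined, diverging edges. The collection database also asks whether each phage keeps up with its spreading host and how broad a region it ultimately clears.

Complete those fields from a long run. Early divergence can reverse as attractant left in the killed zone lures the flanks together, although a narrow infection may keep traveling.

1. Passage leading-edge cells until their speed stabilizes, because faster mutants distort fronts.
2. Inoculate near one corner of a 24-cm plate of 0.2–0.3% agar. Distance matters most, since the screening dish can end before the edges turn.
3. Place phage about 2 cm ahead, varying the dose between plates. Transport may require anything from a few particles to around ten thousand.
4. Add mineral oil to limit evaporation and photograph for about 48 hours, since rejoining may wait until the second day.
5. Measure the gap on differences between consecutive frames, which separate the front from lysis behind it.
6. Record stable transport only if width stops changing and infection and front speeds agree. Some isolates may be left behind.
7. In any model, use sequential infection stages and separate nutrient from attractant. Exponential latency or a merged field hides closure.

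These entries describe days on uniform agar and do not cover resistance evolution.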